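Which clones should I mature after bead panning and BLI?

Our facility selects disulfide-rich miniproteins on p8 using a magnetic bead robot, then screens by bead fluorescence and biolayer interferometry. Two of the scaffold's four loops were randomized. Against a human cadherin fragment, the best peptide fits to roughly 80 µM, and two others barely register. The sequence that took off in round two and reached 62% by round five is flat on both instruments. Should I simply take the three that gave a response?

Repeated selection of multivalent phage can enrich interactions too weak for a binding assay to detect. That applies to BLI and bead fluorescence as it does to SPR and ELISA. With your best hit at 80 µM, flat traces cannot rule out the dominant clone, and starting affinity need not predict how far a parent will improve.

1. Most importantly, advance that clone beside your best measured binder. Its early rise justifies provisional status, although binding remains unconfirmed.

2. Vary its phage concentration to find a workable signal and add the confirmed peptide as a competitor. A decrease suggests overlapping sites. No decrease leaves open binding elsewhere.

3. Make single-position NNK variants at every non-cysteine residue, covering all four loops. Pool them, select for about two rounds and sequence. For each amino acid at each position, call the input frequency F0 and the output frequency F1. Score increases as (F1−F0)/(1−F0) and decreases as (F1−F0)/F0. This needs no measurable Kd.

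4. Read conserved residues as possible supports for binding or folding, and preferences in the two unvaried loops as possible extra contacts. Repeat with beads lacking cadherin, and drop the clone if recovery and preferences stay the same.

5. Build a fully randomized library for each unvaried loop, preserving the two original binding loops. Keep these on p8, where avidity retains weak binders.

6. Move about ten improved clones to monovalent p3 and retain those exceeding twice background in phage ELISA. In their next libraries, randomize promising secondary loops fully and the original loops softly, using 70:10:10:10 nucleotide mixtures for about 50% mutation per residue. If none registers on p3, continue on p8 or change parents.

7. Synthesize and fold several descendants and measure them by SPR, since matching phage signals can hide large affinity differences.

Support for this approach is limited, and its success rate is unknown. Your clone could still be a fast grower, so include the target-free beads.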